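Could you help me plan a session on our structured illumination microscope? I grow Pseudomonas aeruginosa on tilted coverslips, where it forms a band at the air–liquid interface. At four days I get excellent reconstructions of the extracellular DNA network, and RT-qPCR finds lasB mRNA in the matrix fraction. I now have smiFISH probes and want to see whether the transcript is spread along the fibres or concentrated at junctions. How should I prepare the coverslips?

Plan to digest the network slightly before probing. Preserving it perfectly is tempting, but the RNA is tied up with the DNA, probably as hybrids, and better resolution cannot help if probes never bind.

1. Keep your four-day cultures, as lasB may be undetectable on fibres before day three. Rinse gently, and do not fix or permeabilise.
2. Prepare RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL in 100 mM Tris, pH 7.5, containing 25 mM MgCl2 and supplemented with CaCl2. Incubate matched coverslips for 30 minutes at 37°C. This is the decisive step.
3. Rinse once in nuclease-free water, then equilibrate for 15 minutes at 22°C in freshly made 40% formamide in 1× SSC.
4. Pre-anneal your probes to fluorescent FLAP oligonucleotides and add them in 100 µL of hybridisation mix. Seal and leave overnight in darkness at 37°C.
5. Wash gently and stain for 15 minutes with 2 µM TOTO-1. When imaging, adjust contrast to the fibres and ignore bright dead cells.
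6. Record probe brightness, fibre continuity and the Manders coefficient. After thresholding, this is probe intensity in eDNA-positive pixels divided by total probe intensity.
7. Select the least enzyme that gives convincing signal on connected fibres. Expect roughly 0.05–0.1 mg/mL, with some fragmentation at the top. That range has a narrow evidence base, so trust your own series and repeat it for new enzyme batches.
8. Run knockout, scrambled-probe and FLAP-only controls at that dose, since they would be dark anyway without digestion. Check that ssrA labels only cells, and use sense-strand probes to test for binding to exposed DNA.

Avoid relying on RNases for confirmation. RNase A can leave bound RNA behind, while RNase H after DNase can remove the fibres themselves.

Use the undigested coverslip as your structural reference, and compare signal only between identically treated samples. Bright junctions would indicate more accessible RNA, which need not mean more total RNA.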